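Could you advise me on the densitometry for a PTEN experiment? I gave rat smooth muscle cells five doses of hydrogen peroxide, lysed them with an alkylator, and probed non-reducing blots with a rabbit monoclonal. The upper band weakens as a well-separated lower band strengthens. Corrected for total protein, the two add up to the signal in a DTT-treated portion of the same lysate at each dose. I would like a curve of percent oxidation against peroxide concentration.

You can use the ordinary within-lane ratio. It becomes misleading when the antibody misses some of the oxidized protein, as can happen after S-nitrosocysteine. In that case the reduced band fades with no matching gain below it, and the missing signal returns with DTT. Your two bands already add up to the DTT signal throughout the peroxide series, so the reversibly oxidized protein is accounted for.

1. Choose an exposure in which both bands are within the detector's linear range.
2. Subtract local background from the upper, reduced band and the lower, disulfide band.
3. Calculate percent oxidized = 100 × lower/(lower + upper) for every non-reduced lane, including the untreated one. Loading cancels in this fraction, so it needs no further normalization.
4. Plot the percentages against peroxide concentration, showing independent cultures as separate points.

Label the axis as the percentage of PTEN in the disulfide form, since that is what the mobility shift reports. Include the DTT lanes in your figure so that readers can see the totals agree. Your existing blots are enough for this analysis.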